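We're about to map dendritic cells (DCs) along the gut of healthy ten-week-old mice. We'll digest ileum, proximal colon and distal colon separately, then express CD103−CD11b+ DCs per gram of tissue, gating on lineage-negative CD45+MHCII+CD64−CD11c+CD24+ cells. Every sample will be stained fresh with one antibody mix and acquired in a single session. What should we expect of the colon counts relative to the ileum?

Staining drift between batches would be the first thought, but one mix and one session take care of it.

What concerns me is applying a single identification rule across several habitats. If a second population answers to it in only some of them, the surplus looks like a real gradient in your target. Marine ecologists face this when primers for one diatom genus also amplify a cold-water diatom from another, making the genus seem richer in species in cold samples.

Your cold water is the colon. It contains macrophages that carry CD11c and CD24 but lack CD64, F4/80, CD88 and CX3CR1, and they are essentially missing from the ileum. Whatever the true regional pattern, expect both colon counts to be inflated relative to it.

About 30% of the conventional colonic gate is CD14+, but you can't just subtract that or dump CD14, because the fraction includes real DCs, which are abundant distally. Add CD14 and CD26 in separate channels and plot them within your final gate. Set boundaries with staining controls, taking CD103+ DCs as the CD14−CD26+ reference and ordinary macrophages as the CD14+CD26− reference. For each segment of each mouse, multiply the parent count by the combined CD14−CD26+ and CD14+CD26+ fraction to get recovered DCs, and list CD14+CD26− cells as macrophages.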